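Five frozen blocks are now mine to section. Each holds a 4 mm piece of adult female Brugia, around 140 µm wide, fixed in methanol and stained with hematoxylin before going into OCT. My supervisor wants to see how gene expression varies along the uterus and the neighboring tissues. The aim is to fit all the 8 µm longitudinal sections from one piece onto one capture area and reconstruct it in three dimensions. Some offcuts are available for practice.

At best I get 17 sections per piece. Over 4 mm, a 1° slope raises one end by 70 µm, which halves the number running end to end, and 2° leaves none. Nothing guarantees that these worms froze level, and lining up the block only lines up its outside.

I will therefore give each worm a new floor, cut by the blade itself. I will face blank OCT on the chuck, clamp the head angle and draw an orientation mark. Then I will pick the cold piece out, clean away old OCT that could wedge it up, and settle its entire length on that floor. It gets a small covering of chilled OCT, frozen before the floor can melt. With the head withdrawn, the chuck back on its mark and the temperature stable, I can advance and save the very first tissue, keeping the sections' OCT borders apart.

The offcuts come first. Support for RNA surviving this is slim, so I will compare integrity with and without re-embedding, using two or three pieces per extraction.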